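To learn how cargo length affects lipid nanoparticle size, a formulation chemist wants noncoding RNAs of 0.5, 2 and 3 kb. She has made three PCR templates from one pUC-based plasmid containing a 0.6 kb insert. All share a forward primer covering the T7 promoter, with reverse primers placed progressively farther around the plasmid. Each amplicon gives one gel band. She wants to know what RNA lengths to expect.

A transcript ends wherever its polymerase first leaves the DNA. Let L be the run-off length and d the distance to a stop in the pUC origin. For L below d, expect only L. Beyond d, roughly half the molecules can end at d, however clean the amplicon, so both longer cargoes risk being mixtures.

Since d is not precisely known, keep L below the distance to the origin's near edge. Add enough insert to fit 3 kb, or amplify origin-free DNA instead. Orientation and conditions may matter, so check each RNA on a denaturing gel.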